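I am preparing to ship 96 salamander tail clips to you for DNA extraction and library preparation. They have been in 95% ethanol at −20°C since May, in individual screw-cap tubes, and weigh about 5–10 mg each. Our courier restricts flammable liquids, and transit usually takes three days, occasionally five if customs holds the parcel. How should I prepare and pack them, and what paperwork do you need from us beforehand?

I'd ship them at ambient temperature in a little ethanol under IATA Special Provision A180, which covers noninfectious preserved specimens. Well-fixed clips will tolerate five days easily. Get the courier's agreement in writing first.

1. Replace the ethanol with 0.3 to 0.5 mL of fresh, undenatured 95% ethanol, keeping each clip covered. Use O-ring caps, and change tips between samples.
2. Use ethanol-proof labels, since leaks erase marker, and arrange the tubes in a gridded box with the lid secured. Photograph the layout.
3. Heat-seal the box in a plastic bag, then heat-seal that inside a second bag with enough absorbent for all the liquid.
4. Pack it in a strong, cushioned carton. Put "scientific research specimens, not restricted, Special Provision A180 applies" on both the carton and air waybill.
5. Dispatch on a Monday, avoiding holidays, and send us the tracking number.

If the courier refuses any ethanol, pipette it off, let the residue evaporate, and ship the clips with silica gel in each tube, separated by clean paper. This suits short-read libraries. For long reads, talk to us first, as drained clips on a week's supply of dry ice are safer. Keep back part of the larger clips if you can.

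Before booking, please email us:

1. A sample sheet giving tube ID, box position, species, collection date and locality, preservative, and the library type wanted.
2. Copies of collection and export permits, plus any Nagoya Protocol documents or material transfer agreement required.
3. The CITES status of each species, with permits if listed.
4. A draft customs invoice describing preserved, noninfectious salamander tissue for research, with scientific names, tube count and a nominal value.

Please wait for us to confirm the import requirements before sending anything. Several countries restrict salamander material because of the chytrid fungus Bsal, and even preserved tissue may need a permit or wildlife declaration. Attach copies of everything outside the parcel, including a signed statement of the preservation method.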